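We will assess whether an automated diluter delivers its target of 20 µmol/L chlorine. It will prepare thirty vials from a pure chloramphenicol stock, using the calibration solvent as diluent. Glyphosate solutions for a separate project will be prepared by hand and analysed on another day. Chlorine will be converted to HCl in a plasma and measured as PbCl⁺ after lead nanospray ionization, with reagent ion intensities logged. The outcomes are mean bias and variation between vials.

**Choice of calibration.** Extra care is needed when chlorine enters the plasma together with glyphosate at around 500 µmol/L phosphorus. The reagent ions then fall further at the apex than the PbCl⁺ area does, and scaling by their loss inflates the result. Such samples call for blank-corrected chlorine spikes in matrix and solvent. The vials in this study contain only chloramphenicol and calibration solvent, and the glyphosate never enters them. Samples and standards will therefore respond alike, and ordinary external calibration is adequate.

**Calculation.** Standards spanning the target will be prepared independently of the diluter. We will subtract the solvent blank, fit PbCl⁺ area against chlorine concentration and read each vial from that line. Bias will be the percentage difference between the mean and 20 µmol/L. Variation will be reported as the relative standard deviation.

**Routine monitoring.** A reagent ion dip during an injection will prompt a check for contamination, since it warns that matrix is reaching the ionization region. The diluter will be judged on the externally calibrated concentrations, with no suppression correction.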